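Acceptance rules drawn from familiar examples tend to fail on one whole class of real cases. In proteomics, searches usually permit two uncut sites per peptide. Rapid digestion can leave mostly longer pieces with more sites, which are never scored, so the identifications give no hint of how much was excluded.

Amyloid screens often require a gel smear that dissolves on boiling. The most resistant amyloids survive, or enter the gel only after heating, probably because large assemblies break up. In both fields, whatever passes seems to confirm the rule.

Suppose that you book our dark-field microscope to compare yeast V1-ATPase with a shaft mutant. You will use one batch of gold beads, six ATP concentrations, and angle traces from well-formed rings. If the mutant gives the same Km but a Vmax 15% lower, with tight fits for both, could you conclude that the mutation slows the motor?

We would hold off. Like the search limit and the boiling test, the ring criterion decides what gets measured, and rotors with compact, fuzzy tracks go unseen. In F1-ATPase work it can exclude most rotors and reduce Vmax by about as much as your difference, leaving Km and fit quality intact. If V1 behaves similarly, a mutation that changes how beads sit could change the bias and mimic slowing.

Relaxing the criterion is insufficient here, because angle analysis drops turns from fuzzy tracks. Export all tracks, with ATP-free controls for both proteins, and calculate two-sided spectra of x + iy. Identify rotors by their surplus of forward power, setting the cutoff to reject nearly all controls, and fit a Gaussian to that surplus for speed. A real slowing should persist when all accepted rotors are compared.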